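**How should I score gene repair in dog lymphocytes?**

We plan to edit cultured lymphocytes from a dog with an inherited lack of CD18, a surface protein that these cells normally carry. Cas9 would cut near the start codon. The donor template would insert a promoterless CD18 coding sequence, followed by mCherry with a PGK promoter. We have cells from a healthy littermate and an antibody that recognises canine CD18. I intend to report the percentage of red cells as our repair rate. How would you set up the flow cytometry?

**Best answer**

Put the CD18 antibody in the panel and run a small pilot first. Your mCherry has its own promoter, while the coding sequence (cDNA) relies on the gene's native one, so a cell can be red without making CD18.

In a human patient's T cells edited at SH2D1A, a promoterless cDNA followed by GFP with its own EFS promoter turns about half the cells green without restoring the gene's protein, SAP. Whether that carries over to dogs, CD18 or PGK is unsettled, but if it does, you would be reporting failures as repairs.

Use the affected dog's cells, because existing CD18 would hide a failure. Prepare four samples: donor with Cas9, donor without Cas9, unedited cells and the healthy littermate's cells. After about five days, measure mCherry and stain for CD18 in the same tubes. Set the CD18 gate on the unedited cells, and take normal brightness from the littermate. Then act on the result.

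1. If the red and CD18-positive fractions match, both depend on Cas9, and CD18 per cell is at the healthy level, keep your donor.
2. If the red signal is similar without Cas9, suspect unintegrated donor and measure again later.
3. If the red signal depends on Cas9 but CD18 is low or absent, sort the red cells. Quantify integration by digital PCR, with one primer inside the cDNA and one in the genome beyond the homology arm, the donor's targeting sequence. If correct junctions are rare, fix the targeting.
4. If correct junctions are common, first try removing PGK and the cDNA's stop codon and joining CD18 to mCherry through P2A, a peptide that yields two proteins from one transcript. A P2A link with no internal promoter restores SAP at SH2D1A. Stain again to see whether it works for CD18, and once more if you later remove the reporter.

Report red cells as repaired only once the stain agrees with them.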